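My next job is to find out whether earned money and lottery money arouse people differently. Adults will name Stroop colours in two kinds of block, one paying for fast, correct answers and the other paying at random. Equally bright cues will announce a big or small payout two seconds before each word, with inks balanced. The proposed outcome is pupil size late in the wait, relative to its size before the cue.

That outcome misses even the earned-reward effect, so the blocks could look misleadingly alike. I will fit lines from −700 to +300 ms around the word to everyone's four condition averages. Bigger earned payouts steepen dilation moderately to strongly, while random ones do little or nothing. Size just past onset, baselined just before it, also catches the effect, so rate needn't be the reason.

Earning speeds responses without detectably raising slope overall, which makes block averages a poor test. I will compare the big-minus-small slope difference between blocks.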